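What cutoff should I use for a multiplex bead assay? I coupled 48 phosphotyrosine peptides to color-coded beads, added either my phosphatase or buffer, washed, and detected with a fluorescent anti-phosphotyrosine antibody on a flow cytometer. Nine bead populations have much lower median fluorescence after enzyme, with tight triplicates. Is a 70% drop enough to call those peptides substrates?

No cutoff can settle that. Your cytometer reports antibody binding, which also falls if enzyme stays on a bead and covers the epitope, or if a contaminant attacks the peptide. Either can give tight triplicates.

Add beads treated with an equal concentration of catalytically dead enzyme, and compare 1 − (treated / buffer fluorescence) for both proteins. Dead enzyme may dim more populations than yours did. Follow up any overlap, since a cysteine mutant can hold on to true substrates.

Next, stain treated beads for the enzyme itself. If the beads and linkage tolerate it, also strip treated and buffer beads before detection (6 M then 3 M urea, 20 minutes each, then water). Recovered fluorescence points to masking. Protection by 100 µM orthovanadate is insufficient alone, as it can block binding too.

The deciding test uses free peptides. React your best hits, a random non-hit and a known substrate, quench a time course with 1% trifluoroacetic acid, and measure starting peptide and product by HPLC. Until product appears, you have nine candidates.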